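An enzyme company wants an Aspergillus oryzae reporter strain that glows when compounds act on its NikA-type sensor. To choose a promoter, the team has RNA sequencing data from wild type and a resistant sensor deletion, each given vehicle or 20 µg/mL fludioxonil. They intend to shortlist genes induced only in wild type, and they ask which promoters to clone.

Transcripts induced far above a drug's growth-inhibiting dose can reflect input that bypasses the sensor. Roughly, wild-type induction equals sensor input plus bypass, while mutant induction equals bypass alone. Demanding zero mutant induction therefore discards good promoters whenever bypass is appreciable.

Lowering the dose shrinks that term. Measure the concentration inhibiting wild-type growth by 90%, then test both strains with vehicle and 1, 10 and 100 times that amount, since the bypass threshold varies. Choose promoters at the lowest dose clearly inducing wild type, and record the range over which they stay sensor-dependent.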